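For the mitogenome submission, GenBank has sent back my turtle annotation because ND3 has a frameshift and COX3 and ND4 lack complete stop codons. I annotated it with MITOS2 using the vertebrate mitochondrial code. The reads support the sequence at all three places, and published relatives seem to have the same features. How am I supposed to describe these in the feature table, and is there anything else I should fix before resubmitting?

All three features are well known in turtles, so keep the sequence as it is and change only the annotation.

For ND3, many turtles and birds carry one extra base, usually at position 174, that is skipped in translation. Locate it by aligning with a relative's record, then annotate one CDS with two intervals that omit that base. In the five-column table, these go on consecutive lines, with the CDS key on the first only. Add an exception qualifier with the value "ribosomal slippage" and a note such as "programmed frameshift; one nucleotide not translated". Keep one continuous gene feature, merging any fragments from MITOS2.

For COX3 and ND4, end each CDS on the leftover T or TA, usually just before the next tRNA. Add a transl_except qualifier with the value (pos:N,aa:TERM) for T, or (pos:N..M,aa:TERM) for TA, using genome coordinates. Include the note "TAA stop codon is completed by the addition of 3' A residues to the mRNA". Don't mark these genes as partial or pseudo.

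Before resubmitting, I'd also check the following:

- All 13 proteins should translate under table 2 without internal stops and match relatives in length. MITOS2 can misplace boundaries, and ND2 or CYTB may also have incomplete stops.
- There should normally be 22 tRNAs, two rRNAs and a control region, with both leucine and both serine tRNAs distinguished.
- ND6 and eight tRNAs belong on the minus strand, with coordinates listed from high to low.
- MITOS2 labels should become standard names, such as ND3 and CYTB, with full product names.
- The record should be marked mitochondrial and, if complete, circular, with no duplicated overlap at the ends.

Run the files through NCBI's table2asn and read the validation report. In your reply, mention the read support and give two or three accessions with the same features. If ND3 is still flagged, ask the curator to apply the wording used in those records.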